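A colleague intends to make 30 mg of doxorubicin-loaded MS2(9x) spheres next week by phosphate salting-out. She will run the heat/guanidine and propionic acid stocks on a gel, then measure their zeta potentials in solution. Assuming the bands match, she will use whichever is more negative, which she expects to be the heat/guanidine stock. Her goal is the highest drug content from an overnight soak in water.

The choice should be made after assembly. The bands will probably match and her prediction about solution charge is reasonable, but the charge ranking reverses when spheres form. Acid-purified silk gives spheres roughly twice as negative, with about 70% more doxorubicin aboard. That gain comes from one batch, so a few milligrams of her own are well spent confirming it.

She should first check the acid stock by A260/A280. Changed packing is the likelier explanation, but nucleic acid left by a route without DNase could also attract the drug. If it is there, nuclease followed by fragment removal is worth trying before the comparison.

For each stock, she should mix 10 mg/ml silk with ten volumes of 2 M potassium phosphate at pH 8, allow 2 hours at room temperature, and dialyze overnight into water. She should then soak 1 mg of spheres overnight in 1 ml of 25 µg/ml doxorubicin. The micrograms lost from the supernatant equal the loading per milligram.

I recommend planning the 30 mg run around clean acid stock, with this uptake assay replacing the solution readings.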